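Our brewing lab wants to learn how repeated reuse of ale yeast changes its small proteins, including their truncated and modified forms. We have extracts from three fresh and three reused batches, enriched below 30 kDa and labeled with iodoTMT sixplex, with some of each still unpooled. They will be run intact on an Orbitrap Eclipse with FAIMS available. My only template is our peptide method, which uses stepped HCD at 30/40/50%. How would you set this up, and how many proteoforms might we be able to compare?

The change that matters most is fragmentation. A whole protein needs much harsher collisions to release reporters than to give readable sequence fragments. Your template could produce plenty of confident matches and believable ratios, yet fully quantify only about one in four cysteine-containing matches.

1. Fragment each precursor twice, with CID at 25% normalized energy for sequence and HCD at 80% for reporters. You will give up roughly 30% of identifications for about double the quantifications, which are the number to optimize.

2. Forecast the yield as identifications × cysteine-containing fraction × reporter completeness. Assume completeness of 0.6 for paired scans, or 0.25–0.3 for stepped HCD. Small proteoforms often lack cysteine, so provisionally set that fraction to 0.4. Supposing 1,500 identifications, you would get 1,500 × 0.4 × 0.6 = 360.

3. Isolate with a 2 m/z window. Going wider tends to compress ratios, while going much narrower loses quantifications for little benefit.

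4. Turn on FAIMS and step the compensation voltages. This can raise the yield about threefold and lessen compression. More negative voltages favor smaller species.

5. Use FLASHDeconv to combine reporter intensities across scans whose deconvolved precursor masses agree within 10 ppm and 30 seconds, including unidentified scans.

6. Retain only proteoforms with cysteine and all six reporters. A reporter signal on a cysteine-free match points to co-isolation.

7. If you need more depth, fractionate after pooling. Doubling the yield may take seven or eight times the instrument time.

These expectations come mainly from bacterial material on one instrument, and few energies have been compared. Run a yeast pilot and put your own cysteine fraction and completeness into the forecast. Check compression separately by mixing yeast labeled at known ratios with a second proteome labeled equally in every channel.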